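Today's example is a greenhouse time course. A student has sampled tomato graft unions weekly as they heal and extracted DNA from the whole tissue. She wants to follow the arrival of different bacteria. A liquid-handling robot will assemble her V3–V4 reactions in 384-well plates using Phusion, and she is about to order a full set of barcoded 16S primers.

Give the reverse primer a 3′-terminal mismatch to chloroplast, and protect it with a phosphorothioate bond between its final two bases. If you cannot get that bond, load the robot with non-proofreading Taq.

Why both a mismatch and protection? Ordinary primers copy the abundant organelle genes in her extracts. An unpaired last base hinders extension on chloroplast and can remove nearly all those reads, with no blocker. Phusion, however, is built to cut off unpaired ends. Expect it to undo your design unless the bond stops it.

Before buying every barcode, confirm by alignment that tomato chloroplast differs at a conserved bacterial position, and check which bacteria you would exclude. Choose another approach if you need those groups.

Experience differs among laboratories, so sequence several unions with standard and modified primers, counting bacteria, chloroplast and mitochondria separately. For grapevine galls, confirmed suppression justifies a tentative expectation of 30–90% bacteria, the balance being largely mitochondrial. Healthy tomato may give much less. She should size her run from her own lowest pilot fraction.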